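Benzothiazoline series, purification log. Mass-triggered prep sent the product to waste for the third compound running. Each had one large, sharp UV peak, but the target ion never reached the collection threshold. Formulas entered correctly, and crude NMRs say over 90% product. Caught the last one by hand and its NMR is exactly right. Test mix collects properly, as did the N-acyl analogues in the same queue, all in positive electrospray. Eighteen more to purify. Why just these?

My best bet is that these are oxidising in the electrospray source, so I'm triggering on the wrong ion. Benzothiazolines are good hydride donors and aromatise readily, giving the protonated benzothiazole (or the benzothiazolium, if N-alkylated) two mass units below the expected [M+H]+. N-acylation suppresses that, which explains why those analogues collect. The correct NMR on the rescued fraction fits too, since only the small split to the MS would be affected.

The quickest check is to open the three failed runs and average the spectra across each UV peak. A strong ion at target minus 2 that tracks the main peak would all but settle it. Any benzothiazole already in the crude should have its own retention time. I can confirm by injecting a little of the NMR-clean fraction.

If that ion is missing, the next candidate is ring opening and fragmentation, so I'll look for loss of a C2 substituent or an aminothiophenol ion (126 if unsubstituted) and lower the cone voltage and desolvation temperature. If there is hardly any signal, these weak bases may just ionise poorly, and I'll try 0.1% formic acid in the make-up flow or go by UV.

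For the remaining eighteen, I'll trigger on both [M+H]+ and the ion actually observed. For the oxidised ion, that means entering the formula minus two hydrogens as a second target. I'll also require the UV threshold and keep peaks in separate tubes, because real benzothiazole impurity will trigger collection too. One small injection goes first, with waste diverted to a clean bottle. If that is unreliable, UV-only collection should be fine for crudes this clean.

The products can also oxidise in air and hydrolyse in aqueous acid, so I'll dry fractions promptly with little heat and store them cold and dark under nitrogen. The QC LC-MS may show the same minus 2 ion, so I'll check by NMR before rejecting anything.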